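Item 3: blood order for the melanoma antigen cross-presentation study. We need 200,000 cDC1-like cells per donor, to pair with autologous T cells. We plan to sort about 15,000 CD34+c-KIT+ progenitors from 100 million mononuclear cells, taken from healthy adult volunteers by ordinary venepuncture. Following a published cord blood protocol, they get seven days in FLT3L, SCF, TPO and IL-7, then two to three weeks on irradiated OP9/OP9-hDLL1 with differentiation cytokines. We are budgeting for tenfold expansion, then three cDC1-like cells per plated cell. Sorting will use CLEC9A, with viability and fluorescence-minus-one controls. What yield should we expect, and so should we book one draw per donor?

The budget multiplies out to 15,000 × 10 × 3, or 450,000 cDC1-like cells, which is 2.25 times the requirement. Reaching 200,000 takes about 13 finished cells per sorted progenitor, against the 30 assumed.

The starting number is plausible. CD34+ cells typically make up several hundredths of a percent to about a tenth of a percent of unmobilized adult blood mononuclear cells, so recovering 15,000 from 100 million is reasonable. Identification is also a minor concern, because CLEC9A with viability and fluorescence-minus-one controls should give a defensible gate. Those controls, however, only ensure that the harvest is counted correctly.

The weak step is applying the multipliers of a cord blood protocol to adult cells. Cord blood progenitors generally proliferate more vigorously than those circulating in adults, and the same CD34+c-KIT+ phenotype does not guarantee the same capacity. Notch ligand on the feeders favours the cDC1 fate, but cannot be assumed to make up that difference. Both expansion and subsequent output are at risk, and their shortfalls multiply. Merely halving each gives about 112,000 cells. Threefold expansion followed by one cDC1-like cell per plated cell gives 45,000, before losses in the final sort. These figures are illustrations rather than forecasts, but they show how easily the margin disappears. The facts support no precise yield, although a result well below 450,000, and quite possibly below 200,000, should be expected.

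A shortfall would emerge only three to four weeks after collection, and substituting cord blood would break the pairing with autologous T cells. An ordinary second draw might not close the gap either.

One draw per donor should therefore not be booked yet. First take three adult donors through the whole protocol and count viable cells after sorting. If all comfortably exceed 200,000, book single draws. If they do not, size the collection from the lowest yield per mononuclear cell, using repeat draws for a roughly twofold deficit and leukapheresis for a larger one.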